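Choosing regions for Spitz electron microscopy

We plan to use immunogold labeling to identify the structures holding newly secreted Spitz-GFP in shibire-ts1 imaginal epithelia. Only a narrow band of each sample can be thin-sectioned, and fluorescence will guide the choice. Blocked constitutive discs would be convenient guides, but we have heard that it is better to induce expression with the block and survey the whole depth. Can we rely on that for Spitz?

A constitutive guide can send the knife to the wrong level. In blocked wing discs, constitutive cholesterol-modified Hedgehog-GFP gathers on basal membranes and in puncta, yet the same fusion induced with the block is mostly punctate and shows no discernible basal buildup. Spitz may or may not share this difference. Simultaneous induction is a workable way to follow new protein, since it avoids a tagged pool laid down beforehand. That does not necessarily make it a closer likeness of native Spitz.

1. Raise Gal80ts, shibire-ts1 larvae at 18°C and shift them to 32°C for eight hours. One shift then starts both expression and the block.
2. Express wild-type Dynamin and a fluorescent marker in producing cells. This preserves their endocytosis and distinguishes them from receivers.
3. Prepare uninduced and unblocked controls. The first reveal background and leaky expression, and the second show what the block changes.
4. Give several constitutive larvae the same block, so that any difference between schemes cannot be put down to treatment.
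5. Image several discs from each group from the lumen to the basal surface, about every 0.5 µm, with identical settings. Do not assume a depth from Hedgehog, whose induced form collects mainly apically and in the lumen when it lacks cholesterol.
6. Compare basal membrane signal and the depths of puncta between the schemes. This tests whether constitutive discs are acceptable guides for Spitz.
7. Record the position of induced signal relative to the apical surface and the edge of the source. Landmarks transfer to embedded tissue better than absolute distances, which change during processing.

For this project, cut the first sections from induced discs, in the band identified by their own stacks.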